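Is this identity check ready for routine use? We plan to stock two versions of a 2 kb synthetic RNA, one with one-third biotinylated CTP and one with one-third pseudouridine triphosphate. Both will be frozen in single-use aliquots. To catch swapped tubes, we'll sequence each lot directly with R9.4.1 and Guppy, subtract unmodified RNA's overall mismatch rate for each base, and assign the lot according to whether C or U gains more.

Repeated thawing, the usual concern with RNA stocks, is covered by your aliquots. Your check, however, depends on two different alterations leaving their errors in two different bins. If a reader takes in a whole neighbourhood at once, unlike alterations can fill the same bin, probably because both topple the least secure call nearby.

For R9.4.1 with Guppy that call is U, and both of your analogues raise pooled mismatches mostly there. Your subtraction leaves this increase intact. Unless your sequence behaves differently, correctly labelled biotin lots will be assigned to pseudouridine, and a biotin lot in a pseudouridine tube will pass.

Base the assignment on the most affected positions. Sequence several independent unmodified preparations, and subtract their error rate from the lot's at each position separately. Count bases among the top and bottom 5% of sites. A biotin lot should show C enriched at the top, relative to the bottom and to overall composition, while a pseudouridine lot should show U. The evidence across sequences is thin, so confirm both patterns with a known lot of each before using the check to release stock.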